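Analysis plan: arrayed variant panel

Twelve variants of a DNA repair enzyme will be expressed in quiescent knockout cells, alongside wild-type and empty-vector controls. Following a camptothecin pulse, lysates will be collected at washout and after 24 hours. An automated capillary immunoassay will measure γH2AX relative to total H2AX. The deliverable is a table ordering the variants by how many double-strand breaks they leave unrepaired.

All fourteen lines will also undergo neutral comet analysis, and none will be exempted because its γH2AX returns to baseline. A variant can lose that signal while retaining breaks, so following up only high-signal lines could miss the most defective one.

The ranking endpoint will be drug-treated minus vehicle mean tail moment at 24 hours, from three or more independent experiments at an unsaturated dose shared by both assays. Apoptotic comets will be recorded separately, and indistinguishable variants will share a rank. Immunoassay values will be reported as damage signaling.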